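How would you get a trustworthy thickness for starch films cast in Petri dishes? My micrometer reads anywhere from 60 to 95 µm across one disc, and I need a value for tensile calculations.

Measure each tensile strip after cutting and use its own thickness in the calculation. A spread of 60 to 95 µm is common in dish casting, but a single disc average could put an individual stress value out by 20% or more.

Condition the strips for 48 hours at about 50% relative humidity, since starch swells and softens with moisture. A closed box over saturated magnesium nitrate gives about 53%. Just before testing, take five readings along the gauge length with a flat-faced micrometer reading to 1 µm, closing it gently on the ratchet. I would use the mean and set aside any strip with readings more than about 10% from it. If you are following a standard that specifies minimum cross-section, use the thinnest reading for strength. Either way, state your method and aim for at least five valid breaks away from the grips.

To find the source of the spread, map one disc at the centre and around two rings. A wedge from one side to the other means a tilted shelf, which is my first suspect, so level the surface where the dishes actually dry. A thick rim comes from the meniscus, and you can trim off the outer 10 mm. A steady change from centre to edge suggests a dish bottom that isn't flat, while random high spots suggest bubbles or lumps, which call for straining and degassing. If repeat readings on one spot differ by more than 2 or 3 µm, clean the anvils, check the zero and make sure you aren't squashing the film.

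For the next batch, weigh the same mass of solution into each dish, pour while it is still warm and fluid, and keep it out of direct fan draught. Cut strips across any remaining slope so that thickness stays steady along their length. If too many still fail the check, cast on a levelled plate with a film applicator.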